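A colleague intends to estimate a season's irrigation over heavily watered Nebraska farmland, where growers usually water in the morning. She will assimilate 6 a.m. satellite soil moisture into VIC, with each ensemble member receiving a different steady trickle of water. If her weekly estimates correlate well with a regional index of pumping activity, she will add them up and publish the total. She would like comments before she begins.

The steady trickle is the part to revise. Morning watering leaves the ground wetter at 6 a.m. than an equal amount spread over the day, so her ensemble can match the observations only by adding too much. In VIC simulations of this setting, that makes the season's total about half too high. Her proposed validation would miss it, because weekly correlation remains excellent.

She should obtain the growers' watering hours and days and build them into every member. With satellite-like noise and sampling, this typically leaves a bias of about 15% or less. Windows of about 24 days help with noise, although they cannot correct the timing.

Labs differ in what they find, so she should also size the effect in her configuration. She can run equal water steadily and on the morning schedule, then divide the gap in mean 6 a.m. moisture by the moisture gained per millimeter in a steady run with more water. That gives the trickle's error in millimeters. The total she publishes should come from the ensemble that follows the growers' hours.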